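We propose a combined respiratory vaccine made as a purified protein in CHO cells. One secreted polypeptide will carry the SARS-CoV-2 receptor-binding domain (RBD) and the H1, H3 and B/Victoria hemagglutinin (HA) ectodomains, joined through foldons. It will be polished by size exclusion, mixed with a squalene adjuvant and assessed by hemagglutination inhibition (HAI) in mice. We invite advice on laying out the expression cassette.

Reviewer's comment: The proposal joins several normally independent proteins, and only one can occupy the front. In any such assembly, a domain that relies on an unattached end may be compromised while the chain as a whole is still produced. Good yield is therefore weak assurance that every part works.

B HA is the component I would protect. In mRNA-encoded fusions in mice, an upstream antigen lowers B titers, and sometimes those against neighboring H3, despite flanking foldons and long linkers. A need for a properly processed N-terminus is a possible but untested reason. For purified protein this is only a suspicion, although your chain must also fold in a mammalian secretory pathway. A poor order could leave you blaming the adjuvant for weak B coverage.

I recommend that B HA directly follow the signal peptide, with H3, H1 and finally RBD behind it. Put any purification tag at the C-terminus as well. Use whole ectodomains, flank each foldon with glycine-rich linkers, and default to about 37 residues after it. Verify that the secreted product is full length. To learn whether order matters on your platform, compare RBD-last, RBD-first and RBD-free proteins at equal molar doses, measuring HAI against all three strains. If the pattern carries over, RBD-last should match the RBD-free control.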